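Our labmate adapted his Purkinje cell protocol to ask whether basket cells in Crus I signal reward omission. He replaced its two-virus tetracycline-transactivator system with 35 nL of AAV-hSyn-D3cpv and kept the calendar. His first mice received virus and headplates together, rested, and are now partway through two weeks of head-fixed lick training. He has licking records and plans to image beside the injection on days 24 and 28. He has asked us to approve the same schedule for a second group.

Training animals while expression builds is customary, but here it uses up the cells' healthy period. Purkinje cells with the two-virus system can last roughly three weeks, or six with mannitol. Interneurons expressing D3cpv directly are visible by days 3–4 and may be usable for only about 6 days, or 12 with mannitol. He should inspect the current mice now and reorganize the second group.

First, he should run a pilot with his own batch and dose, collecting stacks of identified cells every two to three days from day 3. His deadline falls two to three days before the earliest beaded axon, swollen soma or missing cell. Until then, he should assume day 10 with mannitol or day 5 without, taking injection as day 0.

Second, he should count back. The latest first session is deadline − (sessions − 1) × spacing. Two sessions four days apart give day 6 with mannitol and an impossible day 1 without it. He therefore needs 15% mannitol, 30 mL/kg intraperitoneally, 15 minutes before the virus. Days 5 and 9 would fit.

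Third, he should implant headplates in an earlier surgery and complete handling, injection habituation and lick training before delivering virus. After about three days of recovery, mice that are well can have refresher training and cell mapping on days 3–4.

Finally, he should take stacks during both sessions and around day 12. Blebbing precedes death by only 2–4 days, and recordings made shortly before visible damage should be flagged. Damage in fields he has never imaged would argue against the laser as its cause. Any treatments should be counterbalanced, and neither modest brightness nor normal resting calcium should count as proof of health.

Little evidence underlies these dates, and the mannitol estimate applies to windows implanted a day after injection. Only his own pilot can justify later bookings.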